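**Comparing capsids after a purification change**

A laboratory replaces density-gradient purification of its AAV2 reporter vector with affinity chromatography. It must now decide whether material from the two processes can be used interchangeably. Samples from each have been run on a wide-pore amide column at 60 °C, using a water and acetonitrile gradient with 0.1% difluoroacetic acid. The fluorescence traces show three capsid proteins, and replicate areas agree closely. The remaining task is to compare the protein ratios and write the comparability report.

A comparability claim requires resolved peaks, so the samples should first be rerun near 25 °C. Hot amide-HILIC columns retain proteins less strongly, allowing VP1 to spill into the VP2 integration window. At 60 °C, this can roughly halve VP1:VP2 and invert their order of abundance. Three visible peaks and close replicates do not exclude the problem, which may obscure a real process difference.

For a 2.1 × 150 mm column, loading at 85% acetonitrile is followed by 64.5% to 58.5% over 21 minutes at 0.1 mL/min. VP3 elutes first, then VP1, then VP2. Each area A is corrected by its tryptophan count W, giving copies = 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ). The processes are then compared against margins chosen beforehand, with intact mass spectrometry as a cross-check. Neither measurement is absolute.

Because the temperature recommendation rests on little evidence, the analyst should examine resolution, recovery and carryover at 25, 45 and 60 °C. Where overlap remains and no independent measurement exists, the report can compare VP1 and VP2 only as a sum.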